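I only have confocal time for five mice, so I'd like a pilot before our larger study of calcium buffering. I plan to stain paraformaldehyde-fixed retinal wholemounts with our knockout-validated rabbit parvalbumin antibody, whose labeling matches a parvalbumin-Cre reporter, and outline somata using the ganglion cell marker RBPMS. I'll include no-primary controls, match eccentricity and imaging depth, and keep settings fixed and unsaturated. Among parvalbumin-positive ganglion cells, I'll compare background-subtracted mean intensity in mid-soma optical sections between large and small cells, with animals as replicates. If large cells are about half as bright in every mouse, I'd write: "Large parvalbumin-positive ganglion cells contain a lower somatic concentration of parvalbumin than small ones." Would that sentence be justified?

The design handles the usual imaging concerns. Matched depth and eccentricity limit attenuation and regional differences, while fixed, unsaturated settings keep intensities comparable. A confocal section is thin relative to a ganglion cell soma, so mean intensity approximates label per unit volume, and large cells will not look dimmer merely because they are large. Five mice are few, but a twofold difference in every animal would be persuasive for a pilot.

Specificity is also well supported. The knockout shows that the signal depends on parvalbumin, and the reporter agreement shows that the expected cells are labeled. Neither, however, establishes that a given amount of parvalbumin yields the same signal in different cell types, and the word "concentration" depends on that.

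There is a specific reason to doubt it here. Parvalbumin changes conformation when it binds calcium, and antibodies against such proteins can prefer one form, often the calcium-bound one. Large and small ganglion cells belong largely to different types, with different firing and calcium handling, and they may respond differently to dissection and fixation. Paraformaldehyde could therefore preserve different proportions of well-recognized protein in cells containing equal totals. Whether this antibody has such a preference is unknown from the validation described, but it could pass both tests and the no-primary control while having one.

Replication would not remove this risk, because a bias tied to cell type would recur in every mouse. Adding calcium during staining would not necessarily remove it either, since crosslinked protein may no longer change conformation freely. The ambiguity matters especially for a buffering study, where a difference in calcium state could be mistaken for a difference in the amount of buffer.

The sentence would therefore not be justified as written. Run the pilot, but report that "large parvalbumin-positive ganglion cells show lower somatic parvalbumin immunoreactivity than small ones." Before the larger study treats this as concentration, confirm the ratio with an antibody shown to recognize parvalbumin equally whether it was fixed with or without bound calcium.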